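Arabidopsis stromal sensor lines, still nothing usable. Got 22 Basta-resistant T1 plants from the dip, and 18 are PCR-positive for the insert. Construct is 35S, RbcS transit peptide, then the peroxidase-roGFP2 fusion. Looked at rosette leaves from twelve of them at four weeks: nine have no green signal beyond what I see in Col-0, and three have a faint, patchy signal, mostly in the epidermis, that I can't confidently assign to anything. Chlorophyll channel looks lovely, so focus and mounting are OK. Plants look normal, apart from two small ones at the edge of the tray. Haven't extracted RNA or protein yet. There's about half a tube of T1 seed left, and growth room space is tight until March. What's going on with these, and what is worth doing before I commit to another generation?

Transgene silencing is my best bet. It is common with 35S-driven sensors in Col-0, often worsens with age, and fits patchy signal in resistant, PCR-positive plants. Next come an imaging problem and a faulty construct.

Check imaging first, since chlorophyll is bright enough to look good at settings that miss GFP. Collect about 505 to 530 nm with both 405 and 488 excitation, then infiltrate 10 mM DTT. Oxidised roGFP2 is dim at 488, so brightening means the sensor is there. Look at young leaves and guard cell chloroplasts, and include the six unexamined positives.

Meanwhile, sequence the whole plasmid, checking the frame after the transit peptide, and infiltrate Nicotiana benthamiana with p19. Green chloroplasts after three days would clear the construct. If they stay dark despite a correct sequence, check the linker between the peroxidase and roGFP2, as a long flexible one can prevent accumulation in chloroplasts. This may not apply to your fusion, but if yours is well over 30 residues, infiltrate a 30-residue version alongside it and confirm peroxide sensing before retransforming. An anti-GFP blot of your T1s will separate absent protein from protein that is cleaved or not fluorescing.

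If the construct works, sow some remaining seed on Basta plates and screen for fluorescence at seven to ten days, potting only the brightest. Keep T2 seed from the three faint plants too, as their seedlings may be usable.

I wouldn't give shelf space to dark lines. If the plates yield nothing, retransform with a UBQ10 promoter, ideally also into rdr6 if that background suits your experiments.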